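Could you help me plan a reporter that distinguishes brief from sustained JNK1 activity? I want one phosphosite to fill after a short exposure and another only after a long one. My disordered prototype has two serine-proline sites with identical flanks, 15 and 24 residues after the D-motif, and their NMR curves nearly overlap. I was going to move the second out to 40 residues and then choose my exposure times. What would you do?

Change the second serine to threonine, keeping its proline, flanks and position. JNK1 generally modifies serine faster, whereas moving a site within about 13 to 43 residues downstream buys little delay. Keep the flanks matched, since they can override that preference, and avoid upstream placement, where a site may never fill. Fit each curve to p(t) = 1 − exp(−kt), then use about 2.3/k_fast for the brief exposure and 3/k_slow for the sustained one. Evidence is narrow and labs disagree, so confirm that the threonine remains mostly unmodified after the brief exposure.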